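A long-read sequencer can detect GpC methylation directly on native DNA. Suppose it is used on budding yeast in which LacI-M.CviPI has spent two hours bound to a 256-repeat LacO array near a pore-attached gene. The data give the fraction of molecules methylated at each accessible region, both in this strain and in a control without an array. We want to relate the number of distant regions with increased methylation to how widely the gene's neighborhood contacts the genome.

Let a region encounter the array at rate k, with probability p of being marked per encounter. For independent encounters and stable marks, the fraction marked after time t, ignoring background, is f = 1 − exp(−pkt). A region is counted only if f stands out from the control.

Now attach the chromatin to a pore at distance d from the array. Flanking DNA travels with the array, so its k stays high at any d. Distant DNA must enter the space the array explores. When d is small, that space shrinks, and k and f approach zero for many partners. The count therefore depends on placement whichever instrument reads the marks, and local signal cannot vouch for it.

This model is plausible, but the motion has not been measured directly, and the distances are empirical. Expect severalfold to over tenfold fewer distant contacts within about 3 kb than at 6–9 kb.

Accordingly, take d as the distance to the nearest Mlp1 peak on either side, set it to roughly 7–9 kb for discovery, and compare loci only at similar d. Test a low count at small d by moving the array beyond 6 kb.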